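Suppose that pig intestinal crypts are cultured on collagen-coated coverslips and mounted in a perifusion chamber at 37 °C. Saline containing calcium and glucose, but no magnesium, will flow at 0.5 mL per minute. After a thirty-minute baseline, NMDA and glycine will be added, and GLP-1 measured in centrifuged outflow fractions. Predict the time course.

Model answer. An adherent sample faces continuous flow of a new solution, which can strip it unnoticed. Enzyme weakly crosslinked on particles likewise washes out in a releasing solution, and the falling activity resembles inactivation.

Here, departing crypts would make hormone output dwindle, suggesting exhausted stores or absent receptors.

That is a suspicion for pig cultures under flow. Its basis is limited evidence that established crypts can detach rapidly without Mg²⁺, despite calcium and unlike GLUTag cells. Perifuse with 1.2 mM Mg²⁺, recognising that persistent channel block may conceal a response. Lower it only if images of the same area, taken before and after a full mock run at the lower concentration, show that the crypts have stayed.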